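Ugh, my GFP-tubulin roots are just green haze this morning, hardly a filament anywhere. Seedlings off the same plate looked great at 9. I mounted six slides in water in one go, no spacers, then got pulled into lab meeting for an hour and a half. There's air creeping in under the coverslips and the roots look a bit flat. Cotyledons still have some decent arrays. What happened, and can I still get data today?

Your slides most likely dried down and squashed the roots, and yes, you can still get data today from fresh seedlings. As the water evaporated, the unsupported coverslips were pulled onto the roots. Crushing and water stress depolymerise microtubules, and the released GFP-tubulin fills the cytoplasm as haze. Ninety minutes with little oxygen may have added to it. Cotyledons have a protective cuticle, so they tend to hold out longer.

Mount one new seedling from the same plate and image it straight away with your 9 o'clock settings. If the arrays are crisp, you have your answer in five minutes. If it's hazy too, check whether the plate was left open or somewhere hot or cold, and try one from the growth chamber. The decent cotyledon arrays make a microscope fault unlikely.

For the rest, use two strips of double-sided tape or Parafilm as spacers, and enough room-temperature liquid half-strength MS to fill the gap, usually 50 to 100 µl. Match the sucrose to your plates. Lift each seedling under the cotyledons and lower the coverslip without pressing over the root. Make one slide at a time and finish within 20 to 30 minutes, topping up from the edge as needed. Keep the plate closed and upright between mounts.

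I'd discard the six old slides, cotyledons included, since stress can reorganise arrays that still look respectable. If seedlings are scarce, flood the edges to float the coverslips off and return them to agar. Some may recover by tomorrow, but use them only for setting up. You can check a doubtful root with a minute or two in 10 µg/ml propidium iodide, which outlines living cells and stains the nuclei of dead ones.

If you might get called away again, put the seedlings under a slab of growth agar in a lidded chambered coverglass, where they'll keep growing for hours.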